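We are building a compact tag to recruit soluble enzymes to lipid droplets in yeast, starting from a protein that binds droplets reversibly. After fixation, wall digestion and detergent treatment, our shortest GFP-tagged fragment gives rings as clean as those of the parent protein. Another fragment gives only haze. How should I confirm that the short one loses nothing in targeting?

Most people would measure ring brightness on those slides, but extraction of unbound protein can give a poor tag beautiful rings. The hazy fragment offers no reassurance, and processing may even have erased its binding. Image all three constructs in living yeast at comparable, modest expression, without saturation. Mask droplets using a separate red marker, subtract background, and express summed droplet GFP as a percentage of whole-cell GFP in 20–30 cells each. Accept the fragment if it matches the parent. These artifacts are not universal, so check your live values against processed cells.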